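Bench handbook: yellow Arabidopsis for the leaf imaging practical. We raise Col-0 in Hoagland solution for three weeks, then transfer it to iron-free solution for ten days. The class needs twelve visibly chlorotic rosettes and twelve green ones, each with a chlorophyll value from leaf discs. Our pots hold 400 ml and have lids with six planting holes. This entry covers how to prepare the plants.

Yellowing without iron appears to depend partly on manganese and zinc, which enter through transporters that starved roots induce. Plants sharing a pot each get less of these metals and stay greener.

1. Plant one hole per pot and cover the rest. Supply per plant is concentration × volume ÷ plant number, so filling the lid to exhaust iron sooner cuts each share to a sixth. If space is short, 100 ml per plant still gives clear symptoms.
2. Leave out iron alone. Lowering manganese and zinc together, or starving plants of sulphate, weakens yellowing.
3. Give the green controls the same density and renewal schedule. Skipping changes may deplete manganese and zinc too.
4. Punch young leaves formed after transfer, where symptoms show best, and extract in pure acetone in darkness to protect the pigment.
5. Calculate chlorophyll in µg/ml as 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance. Multiply by extract volume and divide by disc area.

The evidence covers one accession under short days, so try several densities before term.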